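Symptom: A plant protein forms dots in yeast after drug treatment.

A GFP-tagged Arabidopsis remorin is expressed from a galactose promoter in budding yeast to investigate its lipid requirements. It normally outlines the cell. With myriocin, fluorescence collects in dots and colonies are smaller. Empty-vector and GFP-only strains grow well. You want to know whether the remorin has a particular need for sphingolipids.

Possible cause: The cells may be mishandling membrane-targeted proteins in general. With sphingolipid synthesis impaired, a plasma membrane anchor is enough to put GFP into dots in most cells, and it can make GFP toxic. Empty vector and soluble GFP miss this because they place little demand on trafficking.

What to do:

1. Make an inert protein that goes where the remorin goes. This is the decisive step. Append the final nine residues of Ras2 or Ste18 to GFP, with nothing after them, so that they can be lipidated. Make both if you can, as their delivery routes may differ.

2. Put the remorin, anchored GFP, soluble GFP and a remorin mutant with impaired membrane binding in the same vector under the same promoter.

3. In untreated wild-type cells, verify that anchored GFP outlines the cell, leaves growth normal and is about as abundant as the remorin.

4. Give all four strains every treatment, including vehicle. Use doses at which the soluble GFP strain thrives. Begin below 1 µM myriocin, which can already have strong construct-dependent effects on galactose.

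5. Count cells with dots about six hours after induction, and measure growth after about three days. Record these separately, because cells full of dots may grow almost normally.

6. Calculate growth with drug divided by growth without it for each strain, and compare the remorin's value with anchored GFP's.

Interpretation: Similar responses indicate a general defect, and the dots then provide no evidence of lipid recognition. If the remorin responds more strongly, pursue only the excess as possibly specific. Until you have the control, state that any abundant membrane-targeted protein might act this way.

Limits: This advice rests on imaging and qualitative spot assays in overexpressing yeast and may not carry over to plants. Remorins also attach differently from these anchors, so matching behavior does not prove a common mechanism.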